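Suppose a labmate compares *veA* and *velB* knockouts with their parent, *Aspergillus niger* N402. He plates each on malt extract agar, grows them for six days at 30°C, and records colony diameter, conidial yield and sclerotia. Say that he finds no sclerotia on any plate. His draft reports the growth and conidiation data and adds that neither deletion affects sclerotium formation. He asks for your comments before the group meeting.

The growth and conidiation data can stay, but the sclerotium conclusion has to go. The parent made none, so the experiment could not have revealed a loss.

He should repeat that part on malt extract agar containing 1% (v/v) Triton X-100, where N402 forms sclerotia all around its colonies. That means a dedicated batch with 10 mL per litre, because laboratory experience is that adding it to minimal or complete medium doesn't work. He should spread about 25–100 conidia per plate, matching density across strains, with N402 on the same batch every time. After incubation at 30°C, he should record colony size and sclerotia per well-separated colony on day 6 and again on day 14. Each knockout is compared with the parent within each of about three independent runs.

A knockout might simply be sensitive to the detergent, so its zero counts only if it grew adequately while N402 responded. For the meeting, he should mark the trait as not yet tested, then report the new counts as Triton-induced sclerotium formation.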